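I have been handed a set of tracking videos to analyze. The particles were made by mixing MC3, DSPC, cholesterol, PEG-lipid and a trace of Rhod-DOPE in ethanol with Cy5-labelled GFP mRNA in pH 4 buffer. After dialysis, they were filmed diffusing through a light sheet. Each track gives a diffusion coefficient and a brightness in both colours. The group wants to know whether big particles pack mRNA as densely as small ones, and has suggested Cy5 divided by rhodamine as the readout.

Before I divide by rhodamine, I need to know what it measures. A phospholipid sounds like a shell marker, but Rhod-DOPE is anionic, and it was present while MC3 was cationic. It probably went inside with the mRNA, so I should expect it to follow volume. That would be settled during mixing, whichever instrument I use afterwards.

This changes the whole reading. With an area label, equal packing would double the ratio when the radius doubles. With a volume label, equal packing gives a nearly flat ratio, which I could mistake for underfilled large particles.

1. I will get radii from motion, using r = kT/(6πηD), where η is viscosity and D is the diffusion coefficient. Short tracks give poor radii, so I will drop them.
2. I will subtract background and correct for position in the sheet. There is no evanescent decay to correct here.
3. I will analyze particles without Cy5 separately.
4. I will fit log intensity against log radius, obtaining slope a for cargo and b for rhodamine. A slope near 3 means volume, and one near 2 means area. An RNA-free shell could lift a slightly above 3.
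5. I will calculate the ratio change between radii as (r₂/r₁)^(a−b). The packing question itself rests on whether a is near 3.
6. I will plot log rhodamine against log Cy5, which largely bypasses my noisy radii. Uniform loading gives a slope of 1 for a volume label and 2/3 for a surface label.
7. I will request a batch with labelled PEG-lipid to confirm that I can recover area scaling.

I should distrust a gentle fall in intensity/r³, since radius errors alone produce one. The charge explanation has not been tested directly, and my slopes can only imply where the dye sits.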